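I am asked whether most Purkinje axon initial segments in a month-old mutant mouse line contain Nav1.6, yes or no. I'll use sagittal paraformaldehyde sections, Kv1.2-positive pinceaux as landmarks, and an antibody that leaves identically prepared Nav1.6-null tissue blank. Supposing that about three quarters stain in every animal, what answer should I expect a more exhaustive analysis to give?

Cross-reactivity comes to mind first, but the blank null tissue disposes of it. I am also counting by antibody binding in crosslinked material, where an obstructed site makes a present protein invisible. Certain antibodies leave closed HIV envelope assemblies untouched, probably because their site lies between subunits. Paraformaldehyde probably masks Nav1.6, and a seeming mutant deficit can dissolve with glyoxal and a better antibody.

For that to mislead me, though, my conclusion would have to depend on the negatives. Masking only subtracts positives, and three quarters is already a majority. Recovering every hidden segment would strengthen the same answer.

So I expect yes. Restaining is necessary before claiming reduced Nav1.6, but I am making no such claim. I'll use the paraformaldehyde sections, count within the pinceaux, and, if the numbers fall as supposed, report that most segments contain the channel.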